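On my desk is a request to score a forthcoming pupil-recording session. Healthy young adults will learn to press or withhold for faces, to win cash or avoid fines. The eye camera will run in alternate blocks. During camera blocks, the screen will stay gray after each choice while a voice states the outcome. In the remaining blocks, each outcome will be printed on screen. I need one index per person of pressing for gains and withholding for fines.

That gray screen reminds me that healthy young adults learning faces show roughly 40% more Pavlovian bias, the index requested, in alternating blocks without feedback. But here the voice supplies the outcome. Every trial gives feedback, so the ordinary single score is appropriate.

I'll pool all blocks, find each person's proportion correct in the four conditions, and calculate (go-to-win − go-to-avoid) + (nogo-to-avoid − nogo-to-win). Positive values mean that gains favor pressing and fines favor withholding. I'll send back that one index with its four accuracies.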